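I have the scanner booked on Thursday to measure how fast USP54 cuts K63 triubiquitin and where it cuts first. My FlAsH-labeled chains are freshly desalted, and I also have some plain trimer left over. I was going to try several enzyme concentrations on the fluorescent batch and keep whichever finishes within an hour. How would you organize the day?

Spend Thursday on the plain trimer. FlAsH reduces USP54 activity, so your titration would select enough enzyme to mask that effect and still understate its speed. Desalting is no guarantee, because it is unclear whether free or bound dye is to blame.

Begin with 3 µM unlabeled chains and 300 nM enzyme at room temperature in PBS plus 5 mM DTT. Collect points over 1–60 minutes, stain with Coomassie, and fit the uncut fraction to exp(−k_obs·t). You will leave with a working concentration and a rough rate.

Locating the cut must wait for new chains whose proximal ubiquitin ends in a tail with just one cysteine. Treat these with 1.1 equivalents of TAMRA–maleimide in PBS and 1 mM TCEP for an hour at room temperature. Add 5 mM DTT, then purify by dialysis and size exclusion.

Before changing the enzyme level again, check by Coomassie that these chains are digested as quickly as the plain ones. Then scan early samples, where fluorescent monomer signals proximal cleavage and fluorescent dimer signals distal cleavage.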